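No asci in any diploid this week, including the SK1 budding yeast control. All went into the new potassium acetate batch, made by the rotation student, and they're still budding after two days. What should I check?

Suspect the new medium. Continued budding suggests it contains nitrogen or glucose, perhaps because it was made as YPA presporulation medium or with ammonium acetate. Go through the recipe and actual bottles with the student, and test with a glucose strip.

Make fresh 1% potassium acetate, around pH 7, and split a newly grown, twice-washed SK1 culture between the two batches. Shake hard at 30°C, at an OD600 near 2, in flasks a tenth full. You should see plenty of asci within 24 hours.

If both fail, check for rich medium carryover and contamination, then restreak from the freezer and confirm growth on glycerol, since petites cannot sporulate. If any of your other diploids are pombe, use malt extract or nitrogen-free EMM for those.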